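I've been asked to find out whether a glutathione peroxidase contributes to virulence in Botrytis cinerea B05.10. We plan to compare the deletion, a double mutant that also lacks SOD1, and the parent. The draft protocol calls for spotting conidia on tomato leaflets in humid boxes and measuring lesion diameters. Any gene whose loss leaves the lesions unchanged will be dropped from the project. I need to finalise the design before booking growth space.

The leaflets in those boxes are detached tomato, and they are the only evidence on which we'd drop a gene. That assay can largely hide the defects of B05.10 mutants in reactive oxygen detoxification, particularly those missing SOD1. Even my double mutant might look nearly healthy. Whether the species or the cutting is to blame remains open, so I can't assume that whole tomato plants would solve it.

I'll book space for bean, Nicotiana benthamiana and Arabidopsis, and inoculate their attached leaves at the same time as the leaflets. I also need the sod1 single mutant, both as a control and as the proper comparison for the double. Arabidopsis has to stay in, since it alone separates ap1sod1 from sod1. It can't serve by itself, though, because it misses the ap1 defect seen on bean and N. benthamiana.

Three runs, five plants per host and three inoculations per plant and strain give me 45 sites for each strain on each host. I'll use conidia at 100,000/mL and leave them ungerminated, as pregermination makes the parent more resistant to oxidants.

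Bean and tomato get 20 µL drops in Gamborg's B5 with 25 mM glucose. The Arabidopsis inoculum goes in B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, I'll lay water-agar plugs carrying spores over 10 µL of the bean medium.

At 60 hours I'll measure lesions, then fit strain, host and strain × host, allowing for run and plant. I want the deletion against the parent, and the double against sod1, on each host.

If we later want boxes alone, I'll first compare parent, mutant and sod1 on attached and detached leaves of same-age tomatoes and on attached bean, with one spore batch and identical drops. The boxes must show the defect equally well to qualify.

I'm rewriting the rule so that we drop the gene only if it makes no difference across all four hosts.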